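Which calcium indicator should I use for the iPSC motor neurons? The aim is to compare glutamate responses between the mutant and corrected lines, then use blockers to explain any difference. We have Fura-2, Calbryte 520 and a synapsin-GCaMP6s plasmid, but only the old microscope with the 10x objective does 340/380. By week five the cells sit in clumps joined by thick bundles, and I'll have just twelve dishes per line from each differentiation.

I'd use Fura-2 on the old microscope. You are comparing lines, and the ratio largely cancels differences in loading and cell thickness while revealing shifts in resting calcium. A 10x objective is adequate for somata, provided it gives decent signal at 340 nm.

Start with 2 µM Fura-2 AM and 0.02% Pluronic for 30 minutes at room temperature, then wash and wait 20 minutes. Collect a ratio every second, apply 10 to 100 µM glutamate with 10 µM glycine for ten seconds, and finish with 50 mM KCl. Include 0.5 µM TTX, since those bundles will spread activity between clumps. Measure isolated cells and clump edges, because the centres load poorly.

I'd spend four dishes per line on concentration responses, six on blockers and keep two spare. Give each blocker dish two glutamate pulses, the second in vehicle, 20 µM NBQX or 50 µM D-APV, omitting magnesium throughout if you want to see the NMDA component. Somata may miss influx in dendrites, so if APV does little, check neurites before ruling out NMDA receptors. Interleave the lines and repeat across at least three differentiations, which are your replicates.

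Calbryte 520 on a better microscope is the choice if the UV signal is poor or you need neurites, though it won't compare resting levels reliably. GCaMP6s suits repeated imaging over weeks, but mature motor neurons transfect poorly, so you would probably need lentivirus.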